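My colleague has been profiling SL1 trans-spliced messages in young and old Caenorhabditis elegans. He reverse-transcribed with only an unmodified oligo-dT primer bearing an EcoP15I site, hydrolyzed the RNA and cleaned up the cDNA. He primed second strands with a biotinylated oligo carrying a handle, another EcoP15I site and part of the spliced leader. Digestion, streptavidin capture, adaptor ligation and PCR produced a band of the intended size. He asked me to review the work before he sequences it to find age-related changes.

The preparation is sound, and he has no reason to remake it.

I paused over the plain oligo-dT because it can cause trouble in 5′-tag libraries built by template switching. Those can contain byproducts bearing the primer's sequence, possibly formed when reverse transcriptase runs off the primer's end onto the switching oligo. Such molecules would have the same biotin and handle as real tags. The remedy there, on modest evidence, is to give the primer a 5′ biotin-TEG group as well.

His reverse transcription, however, included only one oligo. The worm itself supplied the common 5′ sequence by trans-splicing, and the handle was introduced later by annealing to the copy of that leader. With nothing present for the enzyme to switch onto that carried the handle, the concern does not arise. Biotin on the leader oligo alone selects the end he wants.

I recommend that he complete the work as planned. He should first gel-purify the band and quantify each library. He should then sequence from the ligated adaptor, because reading from the leader would make every cluster start with the same bases. After routine quality checks, he should trim adaptor and leader sequence, map the remainder and keep uniquely placed tags. These should lie at trans-splice acceptor sites, which provides a simple check on priming specificity.

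For each gene, he should divide its tags by the library's mapped total and multiply by a million. Dividing by gene length would be wrong, since long and short messages each contribute one leader junction. Statistical tests between ages should use the raw counts from biological replicates.

Finally, he should confirm several changes by qRT-PCR and describe the results as applying to SL1-bearing transcripts, which are the ones this library was designed to sample.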